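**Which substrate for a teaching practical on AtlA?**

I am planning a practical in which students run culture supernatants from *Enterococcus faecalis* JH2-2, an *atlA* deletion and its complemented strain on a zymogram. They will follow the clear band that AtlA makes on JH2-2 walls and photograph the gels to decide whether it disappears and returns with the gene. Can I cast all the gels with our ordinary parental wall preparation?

**Best answer**

Yes. Parental walls become a risky sole substrate when you are searching for additional enzymes. In JH2-2 they miss AtlE, which does give a band on autoclaved cells of a poorly cross-linked mutant after 72 hours of renaturation. Whether the looser wall or the preparation and incubation deserve the credit is unsettled.

Your students, however, are following an enzyme that already makes a clear band on the walls you have. A mutant substrate would add work without helping them answer their question.

Cast every gel with the same amount of one wall batch. Have each group load 20 µL of overnight supernatant from the three strains side by side, with a size marker. Renature at 37°C in 25 mM Tris-HCl, pH 7.5, with 0.1% Triton, allowing 36 hours if they will compare band strengths. Loss of the band in the deletion and its return on complementation tie it to *atlA*. Ask them to write their conclusions about AtlA specifically, and go ahead with your ordinary walls.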